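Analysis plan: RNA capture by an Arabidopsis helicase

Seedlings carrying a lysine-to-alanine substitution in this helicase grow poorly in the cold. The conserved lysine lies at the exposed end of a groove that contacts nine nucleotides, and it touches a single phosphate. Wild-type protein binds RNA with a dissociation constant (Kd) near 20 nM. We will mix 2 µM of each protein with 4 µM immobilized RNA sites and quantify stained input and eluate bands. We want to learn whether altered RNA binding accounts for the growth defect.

An eluate band arises from protein that binds during incubation and then stays through the washes. We will estimate these two stages separately.

For total protein P and sites R, the initial bound fraction is [S − sqrt(S² − 4PR)]/(2P), with S = P + R + Kd. This gives 99% for wild type and 92% for a hypothetical tenfold weaker mutant. Without rebinding, retention is exp(−koff × t), for dissociation rate koff and wash time t. Since the rest of the groove should be intact, we have no particular reason to assume drastically faster release.

Our stated prediction is therefore a band at or a little below wild-type intensity, despite the growth defect. Predicting from the seedlings could underestimate recovery severalfold.

We will normalize eluates to inputs and report similar values only as retained binding. Experience elsewhere is inconsistent, so we will verify the prediction and compare affinities by gel-shift titration with trace RNA. If the affinities are also close, we will examine partner binding as a possible cause of cold sensitivity.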